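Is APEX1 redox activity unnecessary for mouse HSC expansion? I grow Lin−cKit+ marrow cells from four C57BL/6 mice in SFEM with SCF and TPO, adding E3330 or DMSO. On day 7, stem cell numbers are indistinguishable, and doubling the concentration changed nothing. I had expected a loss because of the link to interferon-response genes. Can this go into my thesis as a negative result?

So far it is negative only for SFEM. Cells in albumin-containing medium differentiate quickly and secrete inflammatory cytokines that may stand in for basal interferon signaling. Extra drug need not overcome that, so change the medium.

Make F-12 with 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO, which keeps inflammation low. Divide each mouse's cells between this and SFEM, each with DMSO or 5 µM E3330. Plate 100,000 cells/ml on fibronectin at 5% oxygen, and renew two-thirds of the medium and drug every two to three days.

On days 3 and 7, count absolute Lin−Sca-1+cKit+CD150+CD48− cells, since percentages can climb while numbers drop. For each mouse and medium, take R = drug count / DMSO count, then test log(R in PVA) − log(R in SFEM) against zero. Negative values mean stronger inhibition in PVA, where you should plan on losing about half the yield. Confirm with 2 µM APX2009.

The cytokine explanation remains tentative because albumin might also bind the drug. Measuring free E3330 helps separate the two.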